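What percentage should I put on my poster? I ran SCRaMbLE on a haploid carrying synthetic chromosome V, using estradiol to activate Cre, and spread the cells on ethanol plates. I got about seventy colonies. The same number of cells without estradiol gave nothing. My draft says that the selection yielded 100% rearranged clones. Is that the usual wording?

Most people would point to the empty control and write 100%, but it shows only that growth depended on the treatment. Recombination harms many cells, favoring those that escape it, and unrearranged cells can form colonies after induction for reasons still unknown. You could be two- to fourfold too high. That range has a narrow evidence base, so write "candidates" until you have checked yours.

Pick colonies at random and run PCR with primers flanking loxPsym sites, which can catch inversions. Call the fraction showing changes p. Sequence several negatives, inspect split reads and coverage, and call their rearranged fraction q. Report p + (1 − p)q, with both sample sizes and the uncertainty.

For your next run, make survival require Cre activity too. Put convergent URA3 and LEU2 genes, without start codons, between oppositely oriented wild-type loxP sites, behind one promoter and start codon. Inversion turns Ura+ cells Leu+. Plate without leucine at an ethanol level that just stops the parent. Expect few colonies, strongly enriched for rearrangements, and genotype those as well.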